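## Arginine can read low in blood held on ice

When you measure plasma arginine or ornithine, it is tempting to keep blood on ice and spin all the tubes together. Some samples of mouse whole blood held this way for about two hours yield plasma with arginine below 20 µM and ornithine above 150 µM. Promptly separated and frozen plasma from fasted C57BL/6J and apoE-deficient mice averages about 70–115 µM arginine and 60–85 µM ornithine. Trusting the ice could lead you to report severe arginine depletion that the animal never had.

## Why arginine falls as ornithine rises

The hold is the likely reason for the difference, though not an established one. Differences in the animals, hemolysis, freezing or the assay run could also contribute. The pattern probably arises from arginase, which is present in mouse plasma, converting arginine to ornithine in the tube.

## Spin at once, and test any delay

Draw blood into EDTA, centrifuge each tube immediately, quick-freeze the plasma and store it at −80°C. Copy this whole procedure before varying its parts. Expect it to avoid the extreme pattern, though smaller losses remain possible.

If a delay is unavoidable, run both handlings side by side to settle whether it matters. Split blood from several animals in each group. Spin one half immediately and the other after your longest hold on ice, and note any hemolysis. Quick-freeze each plasma right after its spin, then assay them together. Lower arginine and higher ornithine in the held half confirm a handling artifact. Extreme values in both halves point to the animal, the draw or the assay. Judge each pair individually, since only some samples may be affected.

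If blood has already been held, inspect individual results for very low arginine with high ornithine. This can reveal badly affected samples but will miss partial losses. Validate against promptly processed samples or collect again, rather than applying a fixed correction.

## Other holds, species and readouts

Don't assume that the effect carries over to other species or amino acids, or that a shorter hold is safe. Check first with split samples.

Promptly separated, quick-frozen plasma can still be stored at −80°C for later analysis. Modestly low arginine, or ornithine about equal to arginine, occurs even in such plasma from mice on high-fat diets, so neither alone shows that a sample was held.

When mouse plasma arginine or ornithine matters, spin and freeze each sample as you collect it. Accept a delay only if split samples show that its effect is small beside the difference you seek.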